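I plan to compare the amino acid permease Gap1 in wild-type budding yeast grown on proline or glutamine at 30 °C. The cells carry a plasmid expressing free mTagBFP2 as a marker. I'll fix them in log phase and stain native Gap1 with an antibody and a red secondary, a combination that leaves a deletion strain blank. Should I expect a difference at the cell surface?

**Best answer:** Antibody specificity would be most people's concern, and your blank deletion strain answers it.

Blue protein plus a surface readout does recall cases where an attachment changes its carrier's behaviour. A FLAG tag on a peptide, for example, can stop an enzyme from forming a ring in it, possibly because of charge. In budding yeast, many mTagBFP2 fusions sporadically appear at the plasma membrane, for unknown reasons, and can fake relocalization.

That requires the label to be joined to the protein being followed. Your mTagBFP2 is a separate molecule, and Gap1 meets its antibody only after fixation.

Stain as usual, use equal exposures, and compare the red outlines. Expect clear surface staining on proline, a poor nitrogen source, and little on glutamine, where Gap1 is repressed and sent to the vacuole.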